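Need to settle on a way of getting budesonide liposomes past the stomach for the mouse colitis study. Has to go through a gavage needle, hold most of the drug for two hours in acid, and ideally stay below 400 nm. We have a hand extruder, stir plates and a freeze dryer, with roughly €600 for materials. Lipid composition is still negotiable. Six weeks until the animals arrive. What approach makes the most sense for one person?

I'd coat cationic liposomes with Eudragit S100, which is cheap, insoluble in acid and needs only a stir plate. The main risk is leakage, since budesonide escapes bilayers readily on dilution.

Start with hydrogenated soy PC, cholesterol and stearylamine at 7:2:1 molar, with 3 mol% budesonide. Hydrate at 10 mg/mL, extrude through 100 nm at 65 °C, and gently spin out any drug crystals. Dissolve S100 at 2 mg/mL in dilute phosphate, adjusting to pH 7.5 with NaOH. Inject the liposomes into the vigorously stirred polymer within a few seconds. Dripping encourages clumping, probably because vesicles that have already turned negative catch the positive ones arriving later. Try polymer to lipid weight ratios of 0.5, 1 and 2, then slowly lower the pH to about 5.5 to set the coat. Make batches fresh to avoid developing a drying cycle.

By week two, check size, needle passage and release over two hours at pH 1.2 and 37 °C, followed by pH 6.8 and 7.4 with bile salts. Use sink conditions, or poor solubility will look like retention. Mouse intestinal pH often stays below 7, so blend in L100 if little releases at 6.8. Chitosan followed by alginate is another option if mucoadhesion matters more than acid protection.

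If nothing retains about 80% by week three, and liposomes aren't essential, switch to nanoprecipitated PLGA/S100 particles. Request Eudragit samples now, and allow material for a drug-free control, since stearylamine can irritate the gut.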